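When you map protein locations in gently lysed human osteosarcoma cells, finely stepped differential centrifugation separates peroxisomal from mitochondrial profiles better than an 8–18% equilibrium iodixanol gradient. Assuming that a gradient always wins can therefore cost you resolution for this pair. On that gradient the two run close, separating well only in later principal components, although proteins that both methods classify get the same mitochondrial or peroxisomal assignment.

Results differ between labs. In mouse liver, pelleting followed by a denser iodixanol gradient, such as 20–27.5% steps, separates the pair well, with peroxisomes banding denser. The reason for the disagreement is unknown.

Mitochondria are enriched in earlier pellets than peroxisomes. The larger sizes that mitochondria reach are a possible explanation for pelleting's advantage, but the 8–18% gradient may simply be too light to spread the pair. The advantage isn't established in other cells, after harsher lysis or with fewer spins, so judge by measured profiles.

In the osteosarcoma cells, the gradient workflow, which includes a separate chromatin preparation, gives higher overall resolution but takes about three times as long to fractionate. Differential centrifugation poorly resolves nucleus from chromatin, and the ribosomal subunits from each other. Beyond those, its closest pairs are peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion, although their markers still classify well. In another human line, endosomal proteins pellet with the peroxisome profile, so that profile alone does not prove a peroxisomal location.

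For a workable scheme, lyse cells gently in isotonic, detergent-free sucrose with a ball-bearing homogeniser, and remove unbroken cells at 200 × g. Collect nine pellets at increasing force, ending at 120,000 × g, and keep the supernatant. The pellets need not be pure. Quantify each replicate in one isobaric multiplex and normalise each profile to sum to one.

Whichever method you choose, run a pilot and blot every fraction for mitochondrial, peroxisomal, ER, lysosomal and endosomal markers. Before declaring overlap in proteomic profiles, inspect later principal components, because compartments that coincide in the first two sometimes separate cleanly in others. Also score each pair on full profiles, dividing the mean distance between marker sets by the mean distance within each. Ratios near one mean poor separation.

Choose by the pairs you need. For peroxisomes against mitochondria in cultured cells, pilot differential centrifugation first. Proceed if their markers separate reproducibly from each other and from ER, lysosomal and endosomal markers. If they overlap, pilot pelleting followed by a denser iodixanol gradient, or report a merged class.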